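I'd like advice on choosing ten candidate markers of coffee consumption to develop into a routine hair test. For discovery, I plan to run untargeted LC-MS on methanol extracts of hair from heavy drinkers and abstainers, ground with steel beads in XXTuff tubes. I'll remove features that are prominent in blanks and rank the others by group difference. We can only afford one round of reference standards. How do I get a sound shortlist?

Your shortlist depends on where you add the methanol. Adding it to the milling tube raises contamination, so good candidates that overlap with the background can be filtered out before you ever rank them. Once the hair is milled, pour the dry powder into a clean, tared tube, with no beads, scrapings or rinses. Weigh it, then extract. Give your blanks the same milling and a mock transfer. After blank filtering, divide intensities by the transferred mass so that uneven powder losses don't distort the group differences. Rank those values and order standards for your top ten.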